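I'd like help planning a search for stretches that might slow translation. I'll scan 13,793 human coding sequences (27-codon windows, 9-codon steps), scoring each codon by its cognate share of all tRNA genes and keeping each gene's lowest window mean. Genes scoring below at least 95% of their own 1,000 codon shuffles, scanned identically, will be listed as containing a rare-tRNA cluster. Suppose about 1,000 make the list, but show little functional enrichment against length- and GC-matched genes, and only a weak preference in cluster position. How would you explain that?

The first thing to establish is how long the list would be if codon order were entirely random. Each gene would then have about a 5% chance of passing, so 13,793 genes would yield roughly 690 hits. Scanning the shuffles identically accounts for gene length, overlapping windows and taking a minimum, but not for testing thousands of genes. Against 1,000 observed hits, this background is large: roughly two thirds of the list could be chance, with an excess of only about 310 genes.

That is enough to blur downstream patterns considerably. If a functional category were enriched twofold among real hits, it would appear only about 1.3-fold enriched in the whole list. A positional preference would be similarly diluted by chance minima scattered along the sequences. Matching for length and GC content cannot undo this.

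Even the excess need not reflect slow translation. Shuffling all codons also scrambles the protein, so repeats and stretches rich in amino acids with few tRNA genes can pass without any unusual synonymous codon choice. Strictly cognate scoring also gives very low values to codons that are read adequately by wobble. Such compositional patches would need to tip only about 2% of genes over the threshold to supply the whole excess, which is plausible for human proteins.

The likeliest explanation is therefore that the list consists mostly of chance hits, and its weak patterns say little about whether real slow stretches have functions or preferred positions. A better plan is to shuffle synonymous codons while holding the protein sequence fixed, calculate empirical p-values and control the false discovery rate. Promising genes will need far more shuffles, since 1,000 cannot resolve p-values below about 0.001. Function and position can then be retested among any survivors, with ribosome profiling needed to support actual slowing.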